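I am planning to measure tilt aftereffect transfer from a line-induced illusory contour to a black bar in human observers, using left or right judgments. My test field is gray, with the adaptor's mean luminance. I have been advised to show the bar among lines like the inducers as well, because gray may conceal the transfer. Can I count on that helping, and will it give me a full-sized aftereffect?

Yes, it helps. For your stimuli, matching lines give more transfer than equally luminous gray, although the aftereffect remains much smaller than from bar to bar. Reproduce the inducers' orientation, width, spacing and luminance without any offsets. Set those lines midway between the adaptor's and overlay the bar. Measure subjective vertical with and without adaptation on each background, and subtract within that background to cancel additive biases. Counterbalance the blocks, compare the shifts within observers, and present the matched result together with the gray one.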